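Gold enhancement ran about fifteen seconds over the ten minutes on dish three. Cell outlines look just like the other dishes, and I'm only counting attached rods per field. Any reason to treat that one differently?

No, treat dish three like the others. Fifteen seconds on ten minutes is only 2.5% extra, which is comparable to the variation from adding and rinsing off the reagent. At most, the gold particles will be marginally larger, and that won't change how many rods are attached.

Overdevelopment would matter for counting if it merged neighboring cells or produced enough background to hide them, and your matching outlines indicate that it hasn't. Note the actual time in your notebook, keep the same imaging settings and counting rules, and include the dish in your analysis.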